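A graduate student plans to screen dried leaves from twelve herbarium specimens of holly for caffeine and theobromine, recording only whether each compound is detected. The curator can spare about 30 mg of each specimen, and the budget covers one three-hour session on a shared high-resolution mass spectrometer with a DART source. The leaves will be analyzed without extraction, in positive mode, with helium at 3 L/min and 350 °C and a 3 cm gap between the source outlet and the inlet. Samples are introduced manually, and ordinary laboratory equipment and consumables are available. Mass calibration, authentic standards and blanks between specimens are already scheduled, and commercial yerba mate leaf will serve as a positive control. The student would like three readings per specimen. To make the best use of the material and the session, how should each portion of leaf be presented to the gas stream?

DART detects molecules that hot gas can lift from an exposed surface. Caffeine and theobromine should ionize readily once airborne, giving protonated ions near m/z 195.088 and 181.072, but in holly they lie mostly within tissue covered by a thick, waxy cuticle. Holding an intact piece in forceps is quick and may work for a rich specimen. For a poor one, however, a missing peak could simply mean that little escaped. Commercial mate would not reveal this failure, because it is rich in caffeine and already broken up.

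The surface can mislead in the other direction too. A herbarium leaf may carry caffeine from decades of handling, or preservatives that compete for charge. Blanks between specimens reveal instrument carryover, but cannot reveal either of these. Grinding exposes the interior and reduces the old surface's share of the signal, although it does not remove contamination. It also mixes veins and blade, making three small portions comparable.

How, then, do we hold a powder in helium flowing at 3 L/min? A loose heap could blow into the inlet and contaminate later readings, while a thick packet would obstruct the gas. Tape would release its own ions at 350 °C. Any exposed coating could also flake off as it dries and scorches. What is needed is a thin barrier that holds solids while passing gas and vapor. Ordinary filter paper should do that, and it is cheap enough to discard after every reading. It may cost some signal and will char with prolonged heating, so exposures should be brief.

The student should crush each specimen in its own clean weighing paper and divide it into three portions of about 10 mg. Each goes into the tip of a filter paper disc folded twice into a cone. Clamp the cone shut and fix its tip on the gas axis, at the same position each time, for about 30 seconds. At two minutes per reading, all 36 take 72 minutes.

Run an empty cone first to identify paper background, then a very small portion of mate in a cone to confirm that modest amounts of both compounds get through. Traces may still be missed, and a faint caffeine peak could still reflect old handling.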